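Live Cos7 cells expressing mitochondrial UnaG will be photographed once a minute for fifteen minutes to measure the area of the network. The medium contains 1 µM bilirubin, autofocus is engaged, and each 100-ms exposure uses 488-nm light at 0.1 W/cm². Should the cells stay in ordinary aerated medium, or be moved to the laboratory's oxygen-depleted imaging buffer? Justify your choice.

Loss of focus could distort the areas, but the autofocus takes care of that. Illuminating an oxidizable label in living cells raises a different issue, since oxidation darkens the label and probably harms the cell. This needs a substantial light dose. During UnaG localization imaging at 300 W/cm², aerated medium gives brief, dim events and eventually frozen cells, so oxygen is scavenged.

Here the light is three thousand times weaker. The off-rate in air, 0.10 times the intensity, is only 0.01 per second, and illumination totals about 1.5 seconds. Less than 2% of the label would go dark even without rebinding. The cells should stay in ordinary aerated medium, where their mitochondria can respire, and be photographed as planned.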